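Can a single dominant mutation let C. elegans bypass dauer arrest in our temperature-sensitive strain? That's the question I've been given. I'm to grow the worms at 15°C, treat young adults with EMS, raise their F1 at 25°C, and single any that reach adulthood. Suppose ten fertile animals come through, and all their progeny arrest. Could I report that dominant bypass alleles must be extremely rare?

I'd be resting a negative claim on failed inheritance, with the exposure placed right at the boundary between generations. A chemical lesion only becomes a mutation when replication gets it wrong, and that can be several divisions later. A change that arrives after development has started may alter an individual without ever reaching its gametes.

My ten could thus have exactly the mutations I'm after, perhaps in their neurons alone. Mosaicism is only the probable explanation, but poor transmission after adult treatment is to be expected. I couldn't distinguish such animals from chance escapers, and I'd risk badly underestimating how readily bypass alleles arise. So I couldn't make that report.

To pick dominants in the F1, I need to mutagenise the parents as young larvae, ideally L2, with their germline divisions still to come. I'll start from bleached eggs hatched overnight without food. The usual 16–24 hours of feeding applies to wild type at 20°C, so I'll use a pilot plate at 15°C to find the first molt, when movement and pumping stop, and treat after it. Then I'll test every candidate's brood at 25°C, where roughly three-quarters should bypass arrest if the mother was a true heterozygote.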